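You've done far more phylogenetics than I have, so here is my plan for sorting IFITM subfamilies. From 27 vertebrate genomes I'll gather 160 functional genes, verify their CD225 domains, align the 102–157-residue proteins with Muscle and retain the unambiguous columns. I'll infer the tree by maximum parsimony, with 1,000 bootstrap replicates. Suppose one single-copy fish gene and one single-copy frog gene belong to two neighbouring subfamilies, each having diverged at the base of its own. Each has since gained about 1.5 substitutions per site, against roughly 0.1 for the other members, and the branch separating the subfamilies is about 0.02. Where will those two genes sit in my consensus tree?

I need to weigh the true signal against chance resemblance. With perhaps 100 retained columns, a branch of 0.02 supplies only about two substitutions separating the subfamilies. After 1.5 substitutions per site, each fast gene keeps only about a quarter of its ancestral residues, so those few markers will mostly be overwritten.

Meanwhile, both genes will have changed at over half the sites. Even with all amino acids equally available, they would land on the same new residue at roughly three columns, and a membrane protein's restricted preferences make more likely. Parsimony counts those matches as shared ancestry. The true signal would need to be several times stronger to compete, so long-branch attraction is a real problem here.

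Could the dense sampling or trimming rescue them? I doubt it. Each gene diverged at its subfamily's base, so no sampled relative breaks up its long branch, and convergent residues can sit in perfectly aligned columns. Bootstrapping simply resamples the same bias.

I therefore expect the fish and frog genes to come out as false sisters, probably outside both subfamilies' cores or drawn towards another long branch, such as the outgroup. Support could be appreciable, although with so few sites the pairing may collapse in the consensus. I would use maximum likelihood with rate variation, rerun with each gene removed in turn, and add related fish and amphibian sequences. Even likelihood may leave them unresolved, so I would rely on conserved flanking genes to assign them.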